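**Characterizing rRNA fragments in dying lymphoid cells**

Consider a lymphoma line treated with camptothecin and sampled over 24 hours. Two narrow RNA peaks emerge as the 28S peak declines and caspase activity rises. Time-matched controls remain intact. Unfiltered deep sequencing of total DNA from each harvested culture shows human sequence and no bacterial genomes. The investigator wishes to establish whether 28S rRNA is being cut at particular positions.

Discrete fragments call for caution when the infection status of a culture is unknown, because Mycoplasma can replace the diffuse degradation typical of chemotherapy with a few sharp bands. Here, however, DNA from the very cultures that supplied the RNA contains no bacterial genomes. An established infection would have contributed its own reads. The ordinary interpretation, that the peaks are candidate products of specific cellular cleavage, is appropriate.

Begin by separating treated and control RNA on a denaturing gel beside a size ladder. Transfer it to a membrane and hybridize with probes for each end of 28S rRNA. A fragment recognized by one probe retains that end, so its length gives an approximate cut position. Refine the position by primer extension, using control RNA to identify stops caused by structure or modified bases.

The accompanying caspase activity makes apoptosis a reasonable hypothesis, since it can generate discrete rRNA fragments. Test this by repeating treatment with a caspase inhibitor. Loss of the bands would support caspase dependence, although it would not identify the nuclease.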